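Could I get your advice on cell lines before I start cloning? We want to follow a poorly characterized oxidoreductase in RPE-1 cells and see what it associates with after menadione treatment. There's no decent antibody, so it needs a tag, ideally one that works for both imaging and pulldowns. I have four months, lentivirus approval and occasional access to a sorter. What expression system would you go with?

I'd use a doxycycline-inducible lentiviral vector carrying an mEGFP fusion, and work with a sorted pool. You can tune expression, image live cells and pull down with GFP nanobody beads, all comfortably within four months.

1. Spend the first three weeks making both N- and C-terminal fusions with a short flexible linker, plus a GFP-only control. Check for predicted targeting signals first, since an N-terminal tag can block mitochondrial or ER import and a C-terminal tag can mask peroxisomal targeting.
2. Choose an all-in-one Tet-On vector with blasticidin or G418 selection. Standard hTERT RPE-1 cells already resist hygromycin and often tolerate puromycin, so run a kill curve.
3. Transduce so that about 30% of cells are infected, which gives mostly single integrations. Select, induce, and sort once for low to moderate GFP. Book the sorter now for around week seven.
4. Titrate doxycycline from about 5 to 500 ng/ml for 24 hours and use the lowest workable dose. Confirm a full-length fusion by blot and compare localization between the two orientations.
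5. Pilot menadione at 10 to 50 µM for 30 to 60 minutes, checking viability, because your enzyme may itself change sensitivity. Then compare fusion and control, with and without treatment, in at least three replicates, leaving the last month for mass spectrometry and validation.

Add 20 mM N-ethylmaleimide to the final PBS wash and lysis buffer. It blocks free thiols, preserving genuine disulfide-linked partners and preventing new ones from forming in the lysate. Omit DTT until elution.

A CRISPR GFP knock-in is better if native abundance is essential, but editing in RPE-1 can be inefficient and the signal may be dim, so I'd treat it as a parallel project. If GFP disrupts the protein, switch to a small ALFA or HA tag and image fixed cells. If partners prove too transient for pulldowns, put TurboID in the same vector.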